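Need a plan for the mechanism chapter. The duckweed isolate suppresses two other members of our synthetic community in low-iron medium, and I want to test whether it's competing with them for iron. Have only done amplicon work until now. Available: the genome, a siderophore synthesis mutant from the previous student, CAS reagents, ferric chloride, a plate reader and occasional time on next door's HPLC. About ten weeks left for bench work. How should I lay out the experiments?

I'd build the chapter around whether suppression needs the siderophore genes, disappears with iron and is reproduced by purified siderophore. The last matters because the mutation and iron could both also shut off another inhibitor.

1. In weeks 1 and 2, check the cluster with antiSMASH, verify the mutant by PCR and CAS, start complementation and book the HPLC. Practise distinguishing the strains on plates.
2. In weeks 3 to 5, grow each target alone, with wild type and with mutant, with and without 50 µM ferric chloride. Count colonies of both partners across three independent runs, since amplicons only give proportions.
3. In weeks 6 to 8, follow target growth in the plate reader with 10 to 50% filtered supernatants and HPLC-purified siderophore at matching CAS activity, again with and without iron. Similar inhibition, relieved by iron, supports competition. Much weaker inhibition by the siderophore suggests another compound.
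4. Keep the last fortnight for repeats and the complemented strain. If cloning stalls, add purified siderophore back to the mutant.

Use plasticware throughout, because iron from glass can mask suppression.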